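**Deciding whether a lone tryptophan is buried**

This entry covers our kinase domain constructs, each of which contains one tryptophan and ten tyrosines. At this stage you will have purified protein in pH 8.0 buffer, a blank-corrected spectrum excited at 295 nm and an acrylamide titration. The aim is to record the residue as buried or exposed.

1. Postpone interpreting the peak or slope. Protein tyrosines sometimes ionize at this pH, absorb at 295 nm and emit at 340-345 nm, imitating partly exposed tryptophan.
2. Scan a tryptophan-free mutant at equal concentration, pH and settings, because blanks miss background from the protein itself.
3. Proceed normally if its emission is negligible, since tryptophan then accounts for the signal.
4. Otherwise, label the site with 7-azatryptophan, which can be excited selectively at 310 nm and detected near 380 nm.
5. Check that unlabelled kinase is dark there and labelled kinase behaves normally, so that the signal represents the native site.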